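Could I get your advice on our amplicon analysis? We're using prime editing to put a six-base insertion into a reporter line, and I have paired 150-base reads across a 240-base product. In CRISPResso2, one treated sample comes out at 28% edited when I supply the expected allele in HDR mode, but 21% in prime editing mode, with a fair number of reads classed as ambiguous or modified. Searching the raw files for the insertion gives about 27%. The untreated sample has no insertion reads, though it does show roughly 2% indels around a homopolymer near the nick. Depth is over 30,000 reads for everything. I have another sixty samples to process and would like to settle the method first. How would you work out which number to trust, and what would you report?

About 27% probably carry the insertion, but fewer may be perfect edits. Your search counts imperfect alleles too, while prime editing mode separates scaffold incorporation and can use a wider quantification window. The 2% homopolymer background is unlikely to explain the whole gap.

Extract the insertion-containing reads and see how prime editing mode classified them. Scattered mismatches or homopolymer slips at control rates suggest noise, whereas scaffold bases or treatment-specific indels are real byproducts. If perfect reads are ambiguous, check your extension sequence and window.

Then run all sixty in prime editing mode with fixed settings, merged pairs and a window spanning the nick through the template end, plus any second nick. Report precise edits, total insertion-containing reads and indels as percentages of all aligned reads, with untreated background alongside.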